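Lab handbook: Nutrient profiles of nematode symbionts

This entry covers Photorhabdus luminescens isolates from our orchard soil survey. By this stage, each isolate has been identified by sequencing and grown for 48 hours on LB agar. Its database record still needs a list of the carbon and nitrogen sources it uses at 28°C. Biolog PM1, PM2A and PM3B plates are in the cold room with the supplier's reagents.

1. **Replace IF-0a**, because it reportedly suppresses Photorhabdus growth and respiration, risking false negatives. Use sterile ammonium-free M9 (12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂, pH 6.8) with 1× Dye Mix A.
2. Compare both fluids on new isolates, because the evidence is limited. Match the cells, dye, mannose and Casamino Acids so that weaker color implicates the fluid.
3. Supplement PM1 and PM2A with 0.05% w/v Casamino Acids, since tested strains could not use inorganic nitrogen. Higher amounts can raise the background.
4. Give PM3B 20 mM D-mannose instead, which supplies carbon without nitrogen. Use glutamine as the positive control, because ammonium may stay blank.
5. Suspend colonies in each mix to 85% transmittance, then dilute 1:100 in that mix. This density is workable, though not optimized.
6. Load 100 µL per well in triplicate, and read every 15 minutes for 48 hours at 28°C to catch slow responses.
7. Score respiration only where replicates consistently exceed the negative control, which shows the background.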